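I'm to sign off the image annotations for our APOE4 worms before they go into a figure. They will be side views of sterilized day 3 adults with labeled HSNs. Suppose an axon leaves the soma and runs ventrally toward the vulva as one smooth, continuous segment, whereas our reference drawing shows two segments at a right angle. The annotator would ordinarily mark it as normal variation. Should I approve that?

Kinks and hooks in the proximal HSN axon accumulate in APOE4 adults and track internal hatching across populations. I would therefore lose real information by waving through an extra turn near 90°, an atypical stretch near 45° or an anterior hook as a developmental quirk.

This axon has none of those. A single segment running ventrally is one of the two normal shapes, and our drawing simply shows the other. The worm's genotype doesn't change the criteria. I'll approve the annotation and count the path as normal.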